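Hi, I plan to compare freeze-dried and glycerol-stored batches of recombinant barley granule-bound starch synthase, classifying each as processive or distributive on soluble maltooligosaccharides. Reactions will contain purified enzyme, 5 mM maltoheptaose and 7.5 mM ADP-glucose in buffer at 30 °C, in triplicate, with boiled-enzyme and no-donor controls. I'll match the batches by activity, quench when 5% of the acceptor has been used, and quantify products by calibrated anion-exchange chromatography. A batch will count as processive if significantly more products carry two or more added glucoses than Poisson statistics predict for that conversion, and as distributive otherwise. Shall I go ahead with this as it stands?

At 5% acceptor use, the Poisson mean is about 0.051 additions per chain, so roughly 2.5% of products should carry two or more added glucoses. That is about 6 µM within 250 µM of product, which calibrated anion-exchange chromatography should be able to measure.

Donor exhaustion is no concern, because distributive synthesis would consume only about 0.26 mM of the 7.5 mM supplied. Longer oligosaccharides contaminating the maltoheptaose, and any hydrolytic or disproportionating activity, will appear in the controls. Inactive protein left by freeze-drying is largely dealt with by matching activity and conversion.

The remaining issue is the null model. Poisson statistics require a released product to be exactly as good an acceptor as maltoheptaose, whereas starch synthases can discriminate between chain lengths. At low conversion, the multiply extended fraction from a fully distributive enzyme is approximately 2.5% times the ratio of specificity constants for maltooctaose and maltoheptaose. An illustrative ratio of 1.5 gives nearly 3.8%, which tight triplicates could declare significant. The actual ratio may be close to one, but nothing in the design establishes that. Low conversion makes the excess small in absolute terms without removing it relative to the prediction, and the proposed rule accepts any significant excess. Two similar batches could even receive opposite labels by falling on either side of the significance threshold.

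The two explanations can be separated by their dependence on conversion. Re-extension of released chains becomes negligible as conversion approaches zero, while repeated addition during one binding event persists.

As written, the rule risks calling a modest acceptor preference processivity. The reactions can go ahead, with additional aliquots quenched at about 1% and 2.5% conversion, and a batch should count as processive only if its multiply extended fraction extrapolates to a value clearly above zero at zero conversion.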